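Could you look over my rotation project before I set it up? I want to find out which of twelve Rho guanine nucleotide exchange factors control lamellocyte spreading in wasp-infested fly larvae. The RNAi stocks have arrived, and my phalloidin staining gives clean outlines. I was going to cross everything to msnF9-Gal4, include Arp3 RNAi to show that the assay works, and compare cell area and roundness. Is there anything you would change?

Make two changes. First, cross your hairpins to Tep4-Gal4 (Bloomington 76750). Despite its progenitor reputation, it also drives in lamellocytes, more strongly than atilla-Gal4. Your msnF9-Gal4 starts only during differentiation, so leftover protein could hide real hits.

Second, replace Arp3 with frl, Rac2 or Cdc42 RNAi, and look for stellate cells against a luciferase RNAi control. Lamellocytes keep their shape after Arp2/3 or WAVE knockdown.

Efficiency for your targets needs checking, so stain for them wherever antibodies exist. Lamellocytes should lose the signal while adjacent plasmatocytes retain it.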